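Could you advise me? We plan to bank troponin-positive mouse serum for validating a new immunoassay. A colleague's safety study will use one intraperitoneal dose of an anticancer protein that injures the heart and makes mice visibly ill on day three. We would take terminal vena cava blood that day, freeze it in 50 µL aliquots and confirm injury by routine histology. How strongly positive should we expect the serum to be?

That depends on what happens during the three days between stimulus and collection, since an effect can be strong at first and largely gone at the end. Seedling roots on rapamycin plates can resume normal growth within two days, possibly because the drug precipitates, so a final length understates the early inhibition.

A root at least retains some record of its slow days, whereas serum loses troponin as it is cleared. Your bank could be weak or even negative, and you might blame a perfectly good assay. Cardiac markers can be high before mice show anything and normal once they are ill, probably because release tails off despite continuing damage.

I can't promise either outcome, because some labs see troponin fall after 36 hours and others find it clearly raised at 48. Ask for collections at about 24 and 48 hours, plus 6–8 if possible, with matched vehicle controls. Histology can look normal while markers are high, so don't use it to select donors. Check each serum with an established troponin assay, and bank from the time that proves clearly positive.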